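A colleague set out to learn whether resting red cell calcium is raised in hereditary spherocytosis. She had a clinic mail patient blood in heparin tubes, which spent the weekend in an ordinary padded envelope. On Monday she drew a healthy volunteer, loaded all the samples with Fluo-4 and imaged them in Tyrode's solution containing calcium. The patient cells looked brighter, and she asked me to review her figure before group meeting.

The figure could credit the disease with brightness acquired in the mail. Red cells left warm in heparin run down their ATP and let calcium in, and switching to warm EDTA would not help. She should repeat the collection in citrate-phosphate-dextrose-adenine (CPDA), shipped at 4°C alongside identically treated healthy blood. The citrate scarcely alters fresh fluorescence, while feeding or chilling the cells keeps it steady for around three days. Support is limited and varies between laboratories, so she should confirm that stored spherocytes and control cells match their own fresh readings.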